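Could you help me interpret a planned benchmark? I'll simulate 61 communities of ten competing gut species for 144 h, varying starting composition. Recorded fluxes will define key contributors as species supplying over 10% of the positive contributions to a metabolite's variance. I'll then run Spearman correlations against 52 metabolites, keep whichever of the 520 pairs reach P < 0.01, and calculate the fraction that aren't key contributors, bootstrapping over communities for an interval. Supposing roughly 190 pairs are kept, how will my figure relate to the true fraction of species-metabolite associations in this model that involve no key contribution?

Because the experiment is simulated, no reagent or surface can disturb the measurements. Abundances, concentrations and fluxes come from the same runs, so any distortion must enter through the analysis.

The uncorrected cutoff could admit chance correlations and inflate the non-contributor fraction. However, even if all 520 pairs were null, only about five would be expected to pass. That is under 3% of the 190 retained, whereas dozens would be needed to change the interpretation. Dependence among tests widens the spread of that count without raising its expectation. Competition and shared resources can generate real correlations without key contributions, and these are exactly what the benchmark should count.

The cutoff also removes weak associations, since 61 communities require an absolute correlation of roughly 0.33. Weak associations are probably richer in non-contributors, so counting every nonzero correlation would raise the fraction somewhat. As a rough illustration, if 70% of retained pairs were non-contributors, adding 100 missed associations at 85% would bring the total to only 75%. This limits the scope of the estimate without overturning it.

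The figure should therefore be a reasonable estimate of the true fraction among associations of detectable strength, with chance findings shifting it by only a percentage point or two. Repeating both selection and contributor classification within each bootstrap sample will give an approximate interval. A high value would reflect a real mismatch between correlation and key contribution in this model, under the 10% definition.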